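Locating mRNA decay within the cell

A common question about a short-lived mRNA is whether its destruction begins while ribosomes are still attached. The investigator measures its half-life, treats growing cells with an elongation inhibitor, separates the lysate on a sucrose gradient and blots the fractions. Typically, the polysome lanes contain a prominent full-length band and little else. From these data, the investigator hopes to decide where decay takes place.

Such a blot cannot exclude decay on ribosomes. Intermediates are fleeting, while transcription continually restores the intact message, which therefore dominates. Heavier loading strengthens both signals equally.

The remedy is to stop transcription for about one half-life before arresting ribosomes. Existing molecules then enter decay without successors, and fragments become a larger part of the total even with normal nucleases. Intact RNA declines roughly as 2^(−t/half-life), so one half-life sacrifices half, whereas four sacrifice about 94%.

For Drosophila S2 cells, add actinomycin D to 5 µg/mL, wait the chosen interval, and add emetine to 100 µg/mL in the same medium. Harvest ten minutes later and fractionate. Shortened polysomal RNAs that bind a 3′ coding-region probe but not a 5′ probe indicate decay advancing behind ribosomes.

The evidence is qualitative and narrow, so compare this interval with a shorter one and with emetine alone. Long 3′ UTRs hinder resolution, and the approach is untested for stable messages. Because fragments are deliberately enriched, their abundance gives neither steady-state levels nor decay rates.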